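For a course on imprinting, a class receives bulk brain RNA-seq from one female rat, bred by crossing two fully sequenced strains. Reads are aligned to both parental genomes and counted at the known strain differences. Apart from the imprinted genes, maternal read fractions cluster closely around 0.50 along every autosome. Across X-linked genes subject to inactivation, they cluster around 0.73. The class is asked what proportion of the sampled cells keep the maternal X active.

A hasty answer would throw this rat out as a possibly mixed sample, and so lose a valid measurement.

Question 1: In what circumstances would that suspicion be justified?

Answer: It is justified when a bulk X ratio is all one knows. Certain libraries have lopsided allele counts throughout the genome, perhaps through pooling or chimerism, and even a very consistent X cannot reveal that. One then analyzes two autosomes of about the X's length in the same way and discards the library if either has a folded estimate of at least 0.60.

Question 2: Which detail settles the matter for this rat?

Answer: In these very reads, the two parents contribute equally along every autosome. A sample-wide imbalance would have pulled those fractions away from one half. It is plainly absent, so no further screen for it is needed.

Question 3: How is the proportion obtained?

Answer: The class reads it directly from the maternal fraction, giving approximately 73% of sampled cells. The parent can be named because the strain genomes identify each allele.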